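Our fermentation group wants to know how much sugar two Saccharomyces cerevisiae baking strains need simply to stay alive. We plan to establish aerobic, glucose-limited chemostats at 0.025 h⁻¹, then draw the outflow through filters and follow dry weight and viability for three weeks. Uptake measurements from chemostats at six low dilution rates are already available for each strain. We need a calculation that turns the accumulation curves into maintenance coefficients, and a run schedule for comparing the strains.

A retentostat curve records the maintenance demand of cells as they adapt to ever scarcer glucose, and that adaptation can depend on how long they spent in the preceding chemostat. The balances show why this matters.

With perfusion rate D, feed glucose CS and negligible residual sugar, uptake per viable biomass Xv is qS = D × CS/Xv. It divides as

qS = μ/YXS + mS + qP/YPS,

where μ is growth rate, mS is maintenance, qP is specific production and the Y terms are maximum yields. With death rate kd, substitution gives

dXv/dt = YXS × [D × CS − (mS + qP/YPS) × Xv] − kd × Xv.

Retained dead biomass accumulates at kd × Xv. When death and production are negligible, Xv approaches D × CS/mS. Nothing in these equations distinguishes high maintenance caused by genotype from high maintenance caused by history. Only the schedule can separate them, and the usual five volume changes ensures only medium washout.

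1. Set minimum and maximum chemostat durations, identical for both strains. Seven volume changes, or 7/0.025 = 280 hours, is a reasonable starting choice, provided steady state is confirmed.
2. Count inoculation back from the switch, and start later if filters are unavailable. Analyze any mismatched runs separately.
3. Measure viability throughout, and fit mS and kd to each run's viable and dead biomass.
4. Predict each curve independently. Regress product-corrected chemostat uptake on μ in sliding windows of three dilution rates. Where the estimates stabilize, the intercept gives mS and the slope gives 1/YXS.
5. If biomass falls short, examine chemostat duration, leakage and feed before blaming the strain.

In recombinant Komagataella phaffii, roughly an extra week of slow chemostat growth can almost double maintenance and lower viability and yield. That evidence is narrow, so matching is a precaution for baker's yeast, and the twofold size should not be assumed. Replicated runs of one strain at two durations will show how much it matters.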